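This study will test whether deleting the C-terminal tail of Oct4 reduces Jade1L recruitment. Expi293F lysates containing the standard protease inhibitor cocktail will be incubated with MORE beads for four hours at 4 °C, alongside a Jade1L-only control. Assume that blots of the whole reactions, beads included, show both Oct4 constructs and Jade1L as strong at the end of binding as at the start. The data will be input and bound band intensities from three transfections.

Degradation can masquerade as weak binding when a construct disappears during incubation, as N-terminally truncated Oct4 appears to do in Expi293F lysate. That is the reason for adding MG-132 to long pull-downs. Here the whole-reaction blots show that all three proteins survive with the cocktail alone, so the buffer will stay unchanged. For each transfection, we will divide bound Jade1L by input Jade1L and subtract the control's ratio. At similar Oct4 recovery and below saturation, a consistently lower value for the deletion will be interpreted as reduced recruitment.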